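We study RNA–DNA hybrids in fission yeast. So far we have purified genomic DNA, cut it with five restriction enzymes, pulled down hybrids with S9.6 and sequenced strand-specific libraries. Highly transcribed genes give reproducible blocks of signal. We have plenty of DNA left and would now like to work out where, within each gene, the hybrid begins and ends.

Start from what the antibody recovers: any fragment containing a hybrid. Therefore,

captured length = hybrid length + left flank + right flank.

With restriction enzymes, each flank extends to a recognition site, so edges mostly describe the restriction map. Bringing both flanks toward zero requires cutting at the hybrid–duplex junctions. Keeping the first term unchanged requires sparing the hybrid.

Mung bean nuclease meets both conditions, removing the displaced strand and cutting junctions while leaving hybrids largely intact. S1 looks equivalent, but tends to shift boundaries and give less faithful strand-specific maps.

Hence, digest with 5 U of mung bean nuclease per 100 µl overnight at 37 °C. Extract with phenol-chloroform, sonicate to about 250 bp, immunoprecipitate with S9.6 and make a single-stranded DNA library. Sonication breaks scatter whereas junction cuts recur, so pileups of read starts mark boundaries, averaged across cells.

The dose comes from TaKaRa enzyme on Arabidopsis DNA. For yeast, titrate around it until edges sharpen without known peaks disappearing, and confirm that RNase H pretreatment abolishes the signal.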